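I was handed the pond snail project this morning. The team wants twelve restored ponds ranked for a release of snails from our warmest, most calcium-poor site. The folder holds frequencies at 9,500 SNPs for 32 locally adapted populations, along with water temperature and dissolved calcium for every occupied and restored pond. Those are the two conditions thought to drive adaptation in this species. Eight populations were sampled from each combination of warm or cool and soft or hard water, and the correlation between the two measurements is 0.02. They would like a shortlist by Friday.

This calls for geometric genomic offset, with effects from a latent factor mixed model. Can I put both variables in one model? That goes wrong when a few dozen populations must apportion effects among correlated predictors. The coefficients become noisy, and fitting each variable alone before stacking the effects can give better rankings.

Here, though, temperature and calcium vary independently across the sampled ponds. The model can tell their effects apart, so splitting it would gain me nothing. I will fit them jointly as usual.

I need to standardize both variables, scale the restored ponds identically, and pick K from the genetic principal components. With filtered frequencies in Y and environments in X, LEA gives me `B <- lfmm2(Y, X, K=K, effect.sizes=TRUE)@B`. For each pond, I will take its differences d from the source and calculate dᵀBᵀBd/L, where L is the SNP count. The smallest values make the shortlist. I will check that it survives dropping each population in turn, and remind the team that these scores are not probabilities.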